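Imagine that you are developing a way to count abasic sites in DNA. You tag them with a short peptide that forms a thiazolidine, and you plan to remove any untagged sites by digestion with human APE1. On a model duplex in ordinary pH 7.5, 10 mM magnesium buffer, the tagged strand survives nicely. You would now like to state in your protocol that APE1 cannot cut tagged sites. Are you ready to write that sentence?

Survival on such a gel depends on the buffer. At 10 mM magnesium, even micromolar APE1 barely cuts a peptide-thiazolidine. At 0.1 mM MgCl2 and pH 6.8, roughly 20 nM saturates a slow incision, with a half-life in the region of twenty minutes. Your tag may differ, so titrate enzyme in both buffers, then lengthen the incubation, keeping enzyme-free and plain abasic controls. If the tagged band declines, label the 3′ end and look for a slowed fragment still bearing peptide. Claim protection only for the buffers in which it holds.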